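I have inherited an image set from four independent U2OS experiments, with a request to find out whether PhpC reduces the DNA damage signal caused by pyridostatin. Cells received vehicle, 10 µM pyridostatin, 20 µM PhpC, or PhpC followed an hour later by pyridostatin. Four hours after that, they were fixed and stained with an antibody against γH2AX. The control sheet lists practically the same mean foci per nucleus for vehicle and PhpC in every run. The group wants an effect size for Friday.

My first thought is to compare the combination with pyridostatin alone. That would mislead if PhpC moved the starting count, as it can in pre-extracted cells stained with azMultiTASQ, where extra foci from PhpC can conceal a weaker ligand response. These images show γH2AX, however, and the PhpC controls sit at the vehicle level. Both treatments start from the same place, so the direct comparison answers the question. Dividing each by its own control would only divide both by the same number.

I will proceed as usual.

1. I will outline the nuclei and count foci, holding the detection threshold constant within each experiment. I will look over the brightest nuclei to make sure that their spots remain separable.
2. I will average the counts for each condition in each run. My sample size is four, since cells from one run are not independent repeats.
3. I will confirm that pyridostatin raises the count clearly above vehicle, because otherwise there is no response to reduce.
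4. For each run, I will divide the mean for the combination by the mean for pyridostatin alone.
5. I will test the logarithms of those four ratios against zero with a one-sample t test, then convert their mean and its 95% confidence interval back to a ratio.
6. I will plot the paired values, with the controls beside them.

If the ratio and its interval lie below one, I will report that PhpC pretreatment lowers the γH2AX count in pyridostatin-treated cells, and give the percentage reduction. If the interval is wide and spans one, I will say that these runs leave the question open. The existing images are all I need for Friday's estimate.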